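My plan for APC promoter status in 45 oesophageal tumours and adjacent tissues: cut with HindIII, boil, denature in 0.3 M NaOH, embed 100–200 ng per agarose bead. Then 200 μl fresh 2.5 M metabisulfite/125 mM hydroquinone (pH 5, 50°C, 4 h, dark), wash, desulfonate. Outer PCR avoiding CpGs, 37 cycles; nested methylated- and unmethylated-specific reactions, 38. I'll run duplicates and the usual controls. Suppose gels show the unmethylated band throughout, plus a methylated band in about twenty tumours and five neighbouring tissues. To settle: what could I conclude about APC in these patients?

The chemistry matters most here, because an unconverted cytosine reads as methylated and 75 cycles can reveal rare molecules. Could four hours be too short? Your 2.5 M metabisulfite supplies nominally 5 M bisulfite, ample at 50°C provided the DNA stays single-stranded. HindIII shortens it, boiling and alkali separate the strands, and agarose hinders reannealing while admitting the reagent. Hydroquinone limits oxidation without protecting cytosines. A false band would need several cytosines to survive together at the primer sites, in molecules converted well enough for the outer primers. That should be rare, would show in your unmethylated control, and would hardly favour tumours fourfold.

Opening tubes between rounds also risks carryover, but that too should affect both tissue types and your blanks.

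With clean controls, you could conclude that methylation of this APC promoter region is tumour-associated, detectable in about 44% of tumours against 11% of adjacent tissues. The ubiquitous unmethylated band is expected from stromal and inflammatory cells or unmethylated tumour alleles. The five adjacent positives could reflect a field change, Barrett's epithelium or infiltrating tumour, so check their histology. The assay detects the presence of methylated alleles, so claims about their proportion or APC silencing would need quantitative and expression data.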